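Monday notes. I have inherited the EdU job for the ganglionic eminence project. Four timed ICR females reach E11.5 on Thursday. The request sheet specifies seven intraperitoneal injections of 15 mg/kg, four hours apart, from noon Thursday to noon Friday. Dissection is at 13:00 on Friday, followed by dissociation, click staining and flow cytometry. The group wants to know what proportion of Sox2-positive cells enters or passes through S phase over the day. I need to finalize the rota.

That many injections on that particular day makes me pause. I know that four-hourly dosing across E11.5–E12.5 can end with practically the whole litter stillborn or abandoned, even though it is partly tolerated a day earlier. If anyone wanted these animals reared, I would cut back to four doses at six-hour intervals and watch pilot litters through nursing.

But I dissect an hour after the final dose. There will be no delivery and no nursing, so survival around birth has no bearing on my timetable. Widening the gaps would only raise the chance of missing cells with a short S phase and underestimating the cycling population. I will run the sheet as written.

I will book cover for midnight and 04:00, weigh the females, and record actual injection times. Tissue toxicity remains possible, so I will compare embryo appearance and cell viability with a vehicle-injected litter, which also sets my EdU-negative gate. For each litter, I will divide the Sox2-positive, EdU-positive single cells by all Sox2-positive single cells.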